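An immunologist would naturally assume that macrophages rich in the channel CALHM6 will release ATP when calcium is removed, since that opens a related channel. No such release is detectable, probably because CALHM6 stays inside the cell until activation. Any protein can seem idle when tested somewhere it hasn't reached.

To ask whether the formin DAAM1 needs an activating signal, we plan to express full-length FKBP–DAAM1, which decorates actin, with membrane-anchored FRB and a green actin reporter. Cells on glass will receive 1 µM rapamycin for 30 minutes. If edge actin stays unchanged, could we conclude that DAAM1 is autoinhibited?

This test also takes arrival for granted.

| Part | Macrophage | Formin experiment |
|---|---|---|
| Protein | CALHM6 | DAAM1 |
| Destination | Cell surface | Membrane anchor |
| Probable obstacle | Not yet recruited | Held by actin |
| False reading | Inactive | Autoinhibited |

The conclusion would be unsafe, because rapamycin alone barely moves full-length DAAM1. Whereas the macrophage needs stimulating, the formin needs freeing from actin.

Add 500 nM latrunculin A with the rapamycin for about 15–20 minutes, imaging every minute. Once micron-sized actin nodes appear and DAAM1 reaches the membrane, wash three times with warm medium containing 1 µM rapamycin. Image regrowth immediately, and judge activity against cells pulsed and washed without rapamycin.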